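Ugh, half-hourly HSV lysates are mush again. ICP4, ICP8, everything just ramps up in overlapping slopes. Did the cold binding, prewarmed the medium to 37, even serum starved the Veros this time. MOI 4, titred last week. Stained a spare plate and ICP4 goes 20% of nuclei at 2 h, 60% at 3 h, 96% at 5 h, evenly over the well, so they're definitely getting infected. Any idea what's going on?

Your spare plate has the likely answer: the cells are switching on over about three hours. Each lysate mixes cells that haven't started with others well into early expression, so even sharp transitions become overlapping slopes. That's normal for HSV. Cold binding lines up attachment, but much of the spread seems to arise after genomes reach the nucleus, in how readily transcription starts. Serum starvation does little for that, so I'd drop it.

My first bet is to shift the cold-bound cells straight to 39°C and hold them there, which narrows onset without much changing its midpoint. An MOI of about 20 helps too, even though 4 infects nearly everything. Before making more lysates, check the gain on coverslips at MOI 4 and 20, each at 37°C and 39°C. Stain for ICP4 hourly from one to five hours and look for the shortest climb from 10% to 90% positive, since an earlier curve isn't necessarily a sharper one. Late proteins may not sharpen much. Both changes can alter the biology, so include time-matched 39°C mocks and confirm key findings under your original conditions.

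Cold plastic also chills prewarmed medium, so stand the plates on a warm metal block or in a shallow water bath for the first few minutes, and don't let the remaining wells cool at each harvest. Slow entry is less likely to matter. To check, give an extra set a one-minute rinse in pH 3 citrate buffer twenty to thirty minutes after warming, then wash with medium. If the curve tightens and nearly all cells still become positive, keep the rinse. If nothing changes, the spread arises after entry.

If it's still mush, infect in 50 to 100 µg/ml cycloheximide and release at three to four hours with three warm washes. Immediate early mRNAs accumulate during the block and are translated together, giving a sharper start, though at artificially high levels. To separate early from true late proteins, add a set with 300 µg/ml phosphonoacetic acid, which blocks viral DNA replication.

For the natural order of events, co-staining ICP4 and ICP8 and scoring individual nuclei will tell you more than extra lanes. Hourly lysates are plenty until that ICP4 curve gets steeper.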